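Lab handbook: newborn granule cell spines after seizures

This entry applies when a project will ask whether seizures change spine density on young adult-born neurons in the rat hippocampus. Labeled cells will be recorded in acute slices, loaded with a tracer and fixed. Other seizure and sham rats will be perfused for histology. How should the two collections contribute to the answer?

1. Give each preparation its own sham group. In mice, three-week-old adult-born granule cells patched, filled and fixed in slices show only slightly more than half the perfused density, sometimes despite intense labeling. A similar gap in rats would distort any pooled seizure comparison.
2. Match tracer, brightness, time since slicing, filling time and fixation between groups, so that handling does not track seizure status.
3. Measure the gap in both groups, because the mouse figure may not fit rats. Matching cell age, layer and depth, count perfused, unpatched slice and filled cells with one antibody stain against the cell label. Count the tracer too. This separates deficits associated with slicing, patching and labeling.
4. Calculate seizure mean ÷ sham mean within each preparation, because ratios can agree even when densities differ.

Closely agreeing filled and perfused densities in both groups would persuade us to use the perfused baseline uncorrected. Agreement in ratios alone would justify transferring only the ratio. Until you have either result, report the two collections separately.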